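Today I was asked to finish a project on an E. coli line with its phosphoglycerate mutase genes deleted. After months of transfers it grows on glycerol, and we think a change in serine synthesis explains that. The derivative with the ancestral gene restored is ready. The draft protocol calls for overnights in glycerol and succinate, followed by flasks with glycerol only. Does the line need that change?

The overnights worry me most. Succinate lets everything grow, but any new mutant that also exploits glycerol can multiply faster, survive washing and make the original change look unnecessary.

I will replace the glycerol with xylose, which also feeds metabolism above the block, and keep the succinate. Eight separate colonies and the evolved parent will get this medium before washing and at least five days on glycerol. Xylose is unproven in this line and could reward the bypass too, so I will check that it reduces erratic growth relative to the draft medium while preserving the parent's phenotype.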